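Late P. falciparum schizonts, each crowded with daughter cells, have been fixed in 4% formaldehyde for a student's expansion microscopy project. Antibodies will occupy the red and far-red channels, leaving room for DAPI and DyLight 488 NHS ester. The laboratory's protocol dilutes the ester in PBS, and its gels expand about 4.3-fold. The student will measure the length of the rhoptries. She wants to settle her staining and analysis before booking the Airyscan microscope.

In expanded infected red cells, what DyLight 488 NHS ester shows depends on the liquid it is diluted in. Plain PBS emphasises protein-dense structures, while PBS with 3% bovine serum albumin (BSA) brings out the red cell membrane, parasite plasma membrane and nuclear envelope.

**1. When would the laboratory's protocol fall short?**

It would fall short if she needed cell outlines or had to separate tightly packed nuclei. She would then include BSA in the dye solution and, for nuclei, subtract the resulting channel from DAPI before building surfaces. Crowded schizonts and a lack of spare channels make that option worth considering.

**2. Does she need to change anything?**

She does not, because she is measuring rhoptries. These are protein-dense organelles, which plain PBS already shows well. Her measurement depends on neither membrane outlines nor separated nuclei, so she should keep the usual diluent and do no subtraction.

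**3. How should she proceed from fixed cells to lengths?**

She anchors, embeds, denatures and expands the cells as usual. She returns the gels to PBS, blocks for 30 minutes in 3% BSA, applies the primary antibodies and washes. The block can stay, since blocked gels still give the protein-density pattern when the dye is applied without BSA.

Next she mixes the ester at 10 µg/mL in plain PBS with the secondary antibodies and DAPI, and incubates for 2.5 hours at room temperature, shaking gently in the dark. After three 10-minute washes in PBS with Tween-20, she re-expands the gels in water and collects stacks at 0.2–0.3 µm spacing.

She checks that individual rhoptries are distinct, measures them in 3D in the ester channel and divides each length by that gel's measured linear expansion factor, here about 4.3. Finally, she records the diluent with every image so that others interpret the signal correctly.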